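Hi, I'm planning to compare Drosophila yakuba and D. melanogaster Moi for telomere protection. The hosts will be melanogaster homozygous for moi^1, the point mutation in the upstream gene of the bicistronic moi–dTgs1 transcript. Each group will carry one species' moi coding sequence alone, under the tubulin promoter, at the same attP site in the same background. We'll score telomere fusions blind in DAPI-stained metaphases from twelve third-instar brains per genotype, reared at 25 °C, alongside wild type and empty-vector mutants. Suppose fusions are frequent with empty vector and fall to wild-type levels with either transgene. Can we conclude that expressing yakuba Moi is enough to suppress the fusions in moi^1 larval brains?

We start with the host transcript, which encodes both Moi and dTgs1. A mutation in the upstream gene could conceivably disturb the downstream product too, so we might worry about which deficiency causes the fusions. But each transgene supplies only the moi coding sequence, and the empty-vector flies carry the same endogenous locus. Any dTgs1 defect from the allele is shared, and the added Moi is what distinguishes rescued from unrescued animals.

Next we express the protein. The common attP site and background, together with the empty vector, dispose of insertion effects. The tubulin promoter may make enough yakuba Moi to compensate for weaker binding to its melanogaster partners. That would matter if we claimed equal efficiency at native levels, but we are asking only whether expressing it is enough. Likewise, mutant or maternally supplied melanogaster Moi might remain and assist at telomeres. It is equally available in the empty-vector larvae, where it fails to prevent fusions, and our claim is explicitly about moi^1 hosts.

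Finally, the cells must reach metaphase to be counted. Could the yakuba protein hide fusions by killing or arresting damaged cells? The empty-vector brains show that cells with fusions do reach our slides, and a general arrest would be evident as a shortage of metaphases during scoring. Selectively removing all the damaged cells while leaving normal divisions in an otherwise unprotected brain is far-fetched. DAPI readily shows end-to-end fusions, blinding controls scoring bias, and twelve brains per genotype are ample to distinguish frequent fusions from the near-zero wild-type rate, with the brain as the replicate.

None of these poses a material risk to the claim as worded. We can go ahead as planned and, given that result, conclude that expressing yakuba Moi is sufficient to suppress telomere fusions in moi^1 larval brains.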